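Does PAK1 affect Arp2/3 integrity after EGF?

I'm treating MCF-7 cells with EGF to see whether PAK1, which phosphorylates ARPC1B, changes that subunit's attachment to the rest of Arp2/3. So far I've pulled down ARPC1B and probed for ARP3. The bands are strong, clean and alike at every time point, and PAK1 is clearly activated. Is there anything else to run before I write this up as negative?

Yes, run a PAK1 IP and read the ARP3/ARPC1B ratio in it.

Cells are packed with Arp2/3, and PAK1 probably holds very little at any moment. Your expected signal loss is the share bound times the share of those disrupted. With 2% bound, for instance, breaking every one would leave 98% of your band.

Use a total-PAK1 antibody on a few milligrams of lysate, with and without EGF, and probe for PAK1, ARPC1B and ARP3. Make sure the bands exceed IgG background and the inputs match. If ARP3/ARPC1B drops while ARPC1B/PAK1 stays put, the material on the kinase has changed composition. If the two subunits fade in step, you are only seeing less binding. A PAK inhibitor will test dependence on activity, though selective capture of loose ARPC1B remains possible.

This is extrapolated from modest evidence on Akt, and fleeting interactions won't survive an IP, so pilot your buffer first. For now, your data support only "no detectable change in bulk Arp2/3."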